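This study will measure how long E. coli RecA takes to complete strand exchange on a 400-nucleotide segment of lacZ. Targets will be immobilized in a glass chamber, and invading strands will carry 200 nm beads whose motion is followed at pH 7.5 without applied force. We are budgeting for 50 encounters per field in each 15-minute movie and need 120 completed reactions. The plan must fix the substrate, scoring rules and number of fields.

We will pair the 400-nucleotide anchored strand with a centered 326-nucleotide outgoing strand, leaving 37 nucleotides at each end available to the invader. A conventional blunt duplex would yield almost nothing at this pH, whereas these overhangs should stabilize roughly 10–20% of encounters. We will gel-purify the hybrid to exclude bare anchor strands.

An encounter will be any visit longer than 200 ms. Efficiency will be the share of encounters that leave wash-resistant tethers. Only tethers whose Brownian motion matches a full-duplex standard, probably about two thirds, will enter the timing analysis.

The provisional requirement is 120 / (50 × 0.15 × 0.65), which rounds up to 25 fields. Because both fractions have a slim evidence base, pilot values will replace them.

Controls will omit RecA, substitute ADP or use heterologous DNA, and retention above a few percent will prompt a check of the preparation. A separate experiment with beads on the outgoing strand will verify release.

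We will report the times as applying to tailed targets, since initiation may involve RecA-assisted annealing.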